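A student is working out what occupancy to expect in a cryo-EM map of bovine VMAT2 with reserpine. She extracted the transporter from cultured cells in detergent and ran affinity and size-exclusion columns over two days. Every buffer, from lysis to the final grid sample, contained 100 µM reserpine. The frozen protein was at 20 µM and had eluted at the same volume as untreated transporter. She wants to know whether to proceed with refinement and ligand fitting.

Start with the drug concentration at freezing, because it determines whether empty sites can refill. For occupancy f and available ligand concentration L, simple binding gives

df/dt = kon × L × (1 − f) − koff × f.

Trouble arises when drug is supplied only during extraction. Drug-free columns then drive L toward zero, so sites that never filled, or later emptied, remain vacant. Such a sample needs dosing after purification.

Here, every buffer contained reserpine. Even with one molecule bound to each transporter, 100 − 20 = 80 µM remains in the solution and micelles. The filling term never disappeared, and setting df/dt to zero gives

f = L/(L + Kd), where Kd = koff/kon.

Micelles reduce the available concentration, but a tight inhibitor at this excess should still approach saturation. Reserpine can bind purified VMAT2 within hours without a proton gradient, so the exposure was long enough.

She should refine as planned, with no additional incubation. Binding in detergent is not equally successful in all laboratories, so she should make the routine check that pocket density supports the ligand as she fits it.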